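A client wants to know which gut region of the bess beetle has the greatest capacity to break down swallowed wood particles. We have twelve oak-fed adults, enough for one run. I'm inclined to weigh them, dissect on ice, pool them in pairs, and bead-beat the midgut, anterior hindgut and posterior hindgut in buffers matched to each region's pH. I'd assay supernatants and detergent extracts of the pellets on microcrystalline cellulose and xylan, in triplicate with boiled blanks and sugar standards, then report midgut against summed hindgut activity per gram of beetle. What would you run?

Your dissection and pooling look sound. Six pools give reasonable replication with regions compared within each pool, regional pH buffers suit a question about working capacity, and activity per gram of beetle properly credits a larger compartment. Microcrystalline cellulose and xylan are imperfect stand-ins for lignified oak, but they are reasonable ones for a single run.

Before the segments go into the bead beater, though, would every enzyme it releases have met wood in the living beetle? Midgut particles travel inside the peritrophic membrane, so enzymes held in the epithelium probably never touch them. Grinding wall and contents together counts those enzymes anyway, and no normalization can remove them afterward.

How much this matters cannot be worked out from anatomy. It has been found experimentally that the wall can hold most of the midgut's activity while hindgut activity is mostly luminal, enough to reverse a ranking. That evidence is thin, and assaying your walls separately will show whether it applies.

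I would slit each region in its own cold buffer, open the peritrophic membrane, and rinse out fluid and particles without scraping. Then bead-beat contents and walls separately, assaying supernatants and pellet extracts as planned. Compare midgut with summed hindgut on luminal activity per gram of beetle, listing each compartment and its wall alongside.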